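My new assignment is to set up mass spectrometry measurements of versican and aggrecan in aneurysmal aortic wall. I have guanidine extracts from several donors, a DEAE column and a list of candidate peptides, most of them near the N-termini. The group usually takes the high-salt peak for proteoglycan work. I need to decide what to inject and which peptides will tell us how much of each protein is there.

A peptide reports only on the piece of protein that contains it, and in this tissue the pieces separate. Cleaved N-terminal G1 has no glycosaminoglycan chains to hold it on DEAE until high salt. I therefore expect most of my candidates to be weaker in that peak than in the extract.

Less background will not rescue them, since proteoglycans as a class gain only about threefold. With equal loading and similar response, peak/extract is roughly f/p, the fractional recovery of my peptide's parent molecules over that of all protein. Supposing I retained 4% of G1 and 12% of protein, I would get a third of the signal. Meanwhile G3 tends to climb, so whole-protein numbers might show nothing happening.

My most important step comes first: after dialysis into buffer with 150 mM NaCl at pH 7.5, I will hold back unfractionated extract for measuring total extractable G1.

The rest goes through the gradient. I will keep the flow-through and both peaks, expecting the early one near 250–600 mM and the late one near 650–900 mM. Absorbance at 280 nm and dimethylmethylene blue will fix the boundaries. Every sample then gets identical deglycosylation and trypsin digestion, as GluC is unlikely to add coverage.

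Next I will total the intensities per 50 residues and draw log2(late peak/extract) over the domains, allowing for gaps where chains attach. Donors are matched, so I will use repeated-measures ANOVA with Bonferroni correction. For chain-bearing forms I will try late-peak G3 beside G1, keeping their results apart. G3 counts C-terminal fragments as well as intact molecules.

Finally, I will blot. Versikine mainly in the extract and early peak, with large versican, biglycan and decorin mainly late, would rule out failed enrichment. The evidence behind my expectations is slim, especially for versican's G3 gain, so this pilot must decide the individual peptides. Healthy controls or new buffers will need their own.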